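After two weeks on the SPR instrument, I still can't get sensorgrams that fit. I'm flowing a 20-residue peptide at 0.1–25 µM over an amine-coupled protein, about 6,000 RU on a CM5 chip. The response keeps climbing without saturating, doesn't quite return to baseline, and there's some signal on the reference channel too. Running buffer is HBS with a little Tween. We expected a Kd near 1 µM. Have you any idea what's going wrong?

My best bet is nonspecific binding of the peptide, made worse by a crowded surface. With a Kd of 1 µM, you should be about 96% saturated at 25 µM, and the reference signal and residual baseline both suggest sticking.

First calculate your theoretical Rmax, which is 6,000 RU times the peptide's mass divided by the protein's. For a 2.2 kDa peptide and a 50 kDa protein, that's about 260 RU. A subtracted response well above your figure points to sticking or aggregation. Then inspect the raw reference trace. A square step is just buffer mismatch, often from DMSO or TFA, whereas a slow rise and tail means real adsorption.

If the peptide is basic, it's probably binding the negatively charged dextran. Inject 10 µM with 150 and then 300 mM NaCl in both sample and running buffer. If the reference signal drops, keep the higher salt or add 1 mg/mL soluble carboxymethyl dextran, which is preferable if your interaction depends on charge.

If salt makes little difference, suspect hydrophobic sticking or aggregation. Bring Tween to 0.05%, prepare fresh peptide and spin it at 16,000 g for 10 minutes. Using 1 to 2% DMSO can help, provided you match it throughout and run solvent correction. If the sequence is hydrophobic, dissolve the powder in neat DMSO first, since particles formed in water can survive adding DMSO later. This doesn't hold for every peptide, so check by comparing the diluted sample's concentration before and after spinning.

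Next, make a surface with an Rmax of 30 to 50 RU, roughly 1,000 RU in that example, and an activated, ethanolamine-blocked reference. Run twofold dilutions from 10 µM to about 40 nM at 30 to 50 µL/min, subtract buffer blanks, and fit the plateaus, since the kinetics may be too fast to resolve.

If little signal remains once the sticking is gone, amine coupling may have inactivated the protein. Check with a known binder, and switch to capture through biotin or a tag. Should that fail too, measure the Kd in solution by fluorescence polarisation or ITC, as it may simply be weaker than expected.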